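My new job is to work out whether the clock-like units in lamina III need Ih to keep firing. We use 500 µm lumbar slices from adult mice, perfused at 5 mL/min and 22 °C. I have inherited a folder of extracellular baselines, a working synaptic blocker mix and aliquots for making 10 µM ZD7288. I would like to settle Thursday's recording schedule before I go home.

These spikes come from buried cells, where ZD7288 may need 70–90 minutes to block Ih almost fully. Stopping at twenty could make dependent cells look resistant. After 30 minutes of synaptic blockade, I will add ZD7288 for 90 minutes and compare the last five with the five just before addition.

That timing is thinly supported, so I should check it by voltage-clamping a few cells at matching depth, temperature and flow. I will adjust the exposure to wherever 1 − I(t)/I(baseline) levels off near one. Steady firing cannot tell me that.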